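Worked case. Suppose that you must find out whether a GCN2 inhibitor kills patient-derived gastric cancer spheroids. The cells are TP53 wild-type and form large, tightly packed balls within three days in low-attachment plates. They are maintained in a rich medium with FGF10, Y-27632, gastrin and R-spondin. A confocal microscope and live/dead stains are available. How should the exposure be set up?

Abundant amino acids seem the obvious obstacle, but tightly packed spheroids create their own nutrient gradients. Notice instead that one supplement is there to suppress the very outcome being measured. Whenever such a substance is carried into an assay, vulnerable cells may be scored as resistant.

In colon cancer spheres, Y-27632 can erase the core death that otherwise follows GCN2 inhibition. The mechanism is unknown and laboratories' results are mixed, so a false negative in gastric tissue is a possibility to test.

Let the spheroids form, wash them, and set up four arms: vehicle and inhibitor, each with and without Y-27632. Verify that withdrawal alone preserves viability, size and compaction. At 72 hours, score core and rim separately against the corresponding vehicle. Include responsive TP53 wild-type colon spheroids as a control, since killing appears to depend on that gene.

Drug-induced death confined to the washed-out arm indicates masking. If there is none, establish that the inhibitor prevents ATF4 induction during starvation. Glutamine restriction remains exploratory, because inhibition may then either kill or protect.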